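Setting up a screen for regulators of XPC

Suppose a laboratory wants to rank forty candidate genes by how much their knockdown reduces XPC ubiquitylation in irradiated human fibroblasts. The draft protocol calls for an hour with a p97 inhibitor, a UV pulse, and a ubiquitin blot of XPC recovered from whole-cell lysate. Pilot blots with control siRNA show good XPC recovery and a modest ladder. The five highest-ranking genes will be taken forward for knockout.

Run the screen without the inhibitor unless a pilot proves that it helps. Blocking p97 in advance, like blocking the proteasome, can suppress much of the induced ladder, probably by stranding ubiquitin in existing conjugates. A protein may then linger on chromatin yet be less modified. With the control already near background, a true regulator has little signal left to remove, and the ranking largely reflects noise.

First locate the drug-free peak with a short time course around 15 minutes, using denaturing lysis and nuclease digestion. Then compare vehicle and pretreatment, each with and without UV. Calculate R = ubiquitin signal / recovered XPC, and divide every R by that of unirradiated vehicle. Probe DDB2 ubiquitylation and free ubiquitin as well, since loss of both points to a general shortage. Dosing at irradiation is an untested alternative that must outperform vehicle to earn a place. Finally, rank the knockdowns by how much they shrink the UV-induced rise under the best condition.

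Reports of this suppression are mixed, which makes the pilot in your own fibroblasts essential.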